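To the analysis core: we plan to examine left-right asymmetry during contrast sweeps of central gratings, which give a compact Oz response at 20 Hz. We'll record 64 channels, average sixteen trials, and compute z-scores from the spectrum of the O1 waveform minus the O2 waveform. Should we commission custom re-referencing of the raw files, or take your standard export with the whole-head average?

A concentrated response paired with a head-wide baseline does make us pause, since noise shared near the peak passes through largely uncancelled. For thresholds read from Oz, a small occipital reference can remove proportionally more of that noise than of the response and so improve z-scores.

For the choice to matter, though, the reference must remain in the quantity analyzed. You subtract one waveform from another before taking the spectrum. Whatever reference is removed from O1 is also removed from O2, so it drops out exactly. Oz itself might well look cleaner after custom processing, but your difference waveform and its z-scores would be identical. Take the standard export and analyze it as planned.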